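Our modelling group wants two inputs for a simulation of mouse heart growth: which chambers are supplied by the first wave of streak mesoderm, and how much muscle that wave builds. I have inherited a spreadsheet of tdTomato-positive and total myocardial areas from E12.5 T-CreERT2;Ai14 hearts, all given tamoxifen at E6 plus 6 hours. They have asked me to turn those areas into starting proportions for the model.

Labelled area reflects both where cells came from and how efficiently their ancestors recombined. A dose stays active for a day or longer, and T is expressed more strongly in the second wave. Late-derived atria and outflow tract can therefore reach about three times the coverage of early-derived ventricles. Copying these fractions would make the model assign the wrong chambers to the first wave.

I cannot fix that by requesting E5 dosing, which yields little label and has no demonstrated selectivity. Here is what I need instead.

First, I will have streak-stage and bud-stage embryos stained in one batch for the oestrogen receptor domain and imaged identically, then compare nuclear intensities. This indicates the likely direction of bias. Its relationship to recombination is only correlative, so I will not use it as a correction factor.

Second, I will establish when activity begins, using nuclear Cre and PCR for the recombined reporter. Dosing before T expression will give a lower bound on its duration.

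Third, I will request two-hour matings, defined as E0, with companion litters staged by shape because age alone is unreliable.

Fourth, and most important, I will add later dosing groups, beginning with E7 plus 7 hours and E7 plus 11 hours, at about 0.08 mg/g. At E12.5, I will calculate coverage as positive myocardial area divided by total myocardial area, chamber by chamber within each heart. The chambers that drop out soonest get assigned to the first wave.

Fifth, I can cross-check with Foxa2-CreERT2 induced at E6 plus 21 hours, which should mark ventricles while leaving atria clear. It also marks outflow tract, endoderm and axial mesoderm, and misses some hearts entirely. Its ventricular coverage of roughly a tenth must not become a lineage proportion either.

I can then give the modellers an order of recruitment, while telling them that coverage alone leaves the amounts uncertain.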